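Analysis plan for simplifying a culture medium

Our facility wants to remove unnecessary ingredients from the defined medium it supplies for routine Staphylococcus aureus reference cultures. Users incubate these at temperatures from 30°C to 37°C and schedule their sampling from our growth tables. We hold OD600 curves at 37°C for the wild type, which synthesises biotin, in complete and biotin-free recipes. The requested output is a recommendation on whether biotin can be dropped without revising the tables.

Approving removal from the 37°C curves alone could leave cooler cultures well behind schedule. Supplied biotin can be dispensable at the optimum while raising growth rate by roughly half at 30°C.

Before recommending anything, we will compare depleted medium with and without 4 nM biotin at both temperatures, allowing about 40 hours at 30°C. Doubling times will be ln2 divided by the exponential-phase slope of ln(blank-corrected OD) against time. Because laboratories disagree on this effect, our own replicates will decide. Removal will be approved only for temperatures where growth is unaffected.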